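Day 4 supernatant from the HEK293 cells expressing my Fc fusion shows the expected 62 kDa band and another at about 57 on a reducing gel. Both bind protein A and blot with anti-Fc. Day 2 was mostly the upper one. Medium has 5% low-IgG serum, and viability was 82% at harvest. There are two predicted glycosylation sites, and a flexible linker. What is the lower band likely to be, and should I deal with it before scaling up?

My best bet is proteolytic clipping, since the band accumulates as the culture ages. Assuming a C-terminal Fc, losing 5 kDa puts the cut near your partner's N-terminus, whereas a linker cut would leave an Fc band around 30 kDa. Underglycosylation is the main alternative, as two missing glycans could give the same shift.

I would sort it out before scaling, because protein A will copurify both forms and size exclusion is unlikely to separate them. Treat denatured day 2 and day 4 samples with PNGase F, and run them beside untreated samples.

- If the bands merge, the difference is N-glycosylation. Harvest earlier and keep glucose from running out, or accept the mixture if activity is unaffected.
- If the gap remains, clipping is likely. Try serum-free expression medium, harvest on day 2 or 3 above 90% viability, and purify promptly in the cold with inhibitors.
- If clipping persists, locate the cut by N-terminal sequencing or mass spectrometry, then mutate or remove that site.

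Run unused medium through protein A as a control, since even low-IgG serum contributes bovine heavy chain at around 50 to 55 kDa, although that wouldn't explain the increase over time. If you need material now, collect and replace the medium every 48 hours, and pool the harvests that look clean.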